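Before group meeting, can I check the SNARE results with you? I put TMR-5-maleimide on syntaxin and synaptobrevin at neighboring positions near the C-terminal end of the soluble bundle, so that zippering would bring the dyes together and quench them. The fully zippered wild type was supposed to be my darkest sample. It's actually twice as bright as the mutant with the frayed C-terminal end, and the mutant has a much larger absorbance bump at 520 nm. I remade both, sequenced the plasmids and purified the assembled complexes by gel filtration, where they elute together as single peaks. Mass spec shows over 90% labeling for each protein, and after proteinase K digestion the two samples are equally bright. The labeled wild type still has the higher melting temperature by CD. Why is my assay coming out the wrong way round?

Your assay is probably reporting fraying correctly, just with the opposite sign. The 520 nm bump marks stacked, dark TMR dimers, which need freedom to align as well as proximity. TMR-5-maleimide has almost no linker, so the rigid wild-type bundle likely holds the dyes close but unable to stack, while the frayed end frees them. Your controls argue well against labeling or assembly problems.

To test this, make both complexes with only one dye, trying each site. The brightness difference and extra bump should disappear. If a difference remains, suspect local quenching, especially by tryptophan. Check proximity by homo-FRET: the wild type should have lower anisotropy with two dyes than with one, at an unchanged lifetime.

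I'd keep the assay, remembering that unassembled proteins will also be bright. If you need zippering to darken it, try longer linkers or sites facing the same groove, or switch to a FRET pair. At group meeting, show the overlaid absorbance spectra beside the digestion control.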